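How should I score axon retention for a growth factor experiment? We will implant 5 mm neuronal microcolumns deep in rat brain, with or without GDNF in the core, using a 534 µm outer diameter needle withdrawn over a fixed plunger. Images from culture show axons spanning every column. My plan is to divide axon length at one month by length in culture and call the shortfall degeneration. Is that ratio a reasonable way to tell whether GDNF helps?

It is reasonable only if the axons are still full length when surgery ends. An open needle can admit brain tissue as it advances, even through a 420 µm opening, and that tissue can pack the graft's contents together. Your ratio would count this as degeneration, and it could obscure any effect of GDNF. The fixed plunger does nothing to prevent damage on the way in.

Use a tear-open sheath in both groups:

1. Take polyurethane tubing with a 559 µm bore and 686 µm outer diameter. About 20 mm suits a 12 mm descent, provided some shaft stays exposed above it.
2. Fuse one end in an electric bag sealer, leave 0.5 mm of seal, and make three axial cuts through it for venting and tearing.
3. Tune it in a gel phantom until insertion leaves it closed and mild traction opens it.
4. Position the column with its deep end toward the needle opening, then add the sterile sheath.
5. Incise the dura, reach final depth, and immobilise the needle.
6. Draw the sheath upward with forceps so the tip pierces the seal.
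7. Raise needle and sheath while a second arm holds the plunger still.

Next, establish your starting point with a few animals from each formulation, euthanised right after surgery. Capture the entire graft in slabs roughly 2 mm thick, as thin sections cannot be trusted for length. Give each antibody about a week, clear, and image by multiphoton or confocal microscopy. Proceed when the cell body zones and lumen-spanning axons match your culture images, however good the hydrogel looks.

How often compaction happens is unquantified, and support for sheathing is qualitative, so do not skip that check. Budget for about 65% more track cross-section, and for perhaps half the grafts lacking full-length axons at one month despite careful placement.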